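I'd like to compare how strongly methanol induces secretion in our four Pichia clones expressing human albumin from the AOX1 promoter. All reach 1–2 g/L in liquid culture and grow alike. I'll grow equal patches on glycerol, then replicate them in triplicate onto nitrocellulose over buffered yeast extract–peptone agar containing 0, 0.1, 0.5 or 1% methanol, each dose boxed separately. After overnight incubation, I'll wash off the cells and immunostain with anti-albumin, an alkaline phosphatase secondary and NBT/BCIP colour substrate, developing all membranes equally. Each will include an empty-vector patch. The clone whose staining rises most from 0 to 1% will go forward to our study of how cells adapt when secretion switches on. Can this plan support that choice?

The design handles several obvious problems. Separate boxes limit methanol vapour transfer between doses, similar growth and equal patches limit biomass differences, and the empty-vector patch reveals staining unrelated to albumin. The choice still requires colour to track the amount secreted at both ends of the dose range.

These clones are strong producers. If 1–2 g/L comes from a few tens of grams of dry cells per litre over several days, each milligram of cells secretes roughly 10 µg overnight. A patch containing around a milligram per square centimetre would therefore deliver on the order of 10 µg/cm². Nitrocellulose nominally binds about 100 µg/cm², although peptides from the medium will compete for that capacity. The tighter limit is detection, because alkaline phosphatase with NBT/BCIP reveals nanogram amounts and can be expected to flatten at around a microgram per square centimetre or below. Even if the estimate is tenfold too high, induced patches would be near that ceiling.

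The zero-methanol patches may not be blank either. With no glycerol in the agar, AOX1 can become partly derepressed, and just 1% of the induced output would give about 100 ng/cm², which should stain visibly. The empty-vector patch cannot correct for this, since it is real albumin.

If all four clones approach the same maximum colour at 1%, the largest rise will belong to whichever is palest at zero. A clone rising from 1 to 50 units could then beat one rising from 2 to 200, despite having both a smaller increase and a smaller fold induction. Triplicates and equal development would reproduce that error faithfully. The intermediate doses may saturate too, and shorter development would not restore proportionality if antibody binding is already limiting. What is needed is a sample that can be diluted into range, which is easy to obtain for only four clones.

The membrane plan therefore cannot reliably support the choice. Shift washed, glycerol-grown cells into replicate liquid cultures at the four methanol doses, and measure overnight albumin secretion per unit biomass by ELISA, diluting each supernatant into the range of an albumin standard curve. Choose the clone from that measured rise.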